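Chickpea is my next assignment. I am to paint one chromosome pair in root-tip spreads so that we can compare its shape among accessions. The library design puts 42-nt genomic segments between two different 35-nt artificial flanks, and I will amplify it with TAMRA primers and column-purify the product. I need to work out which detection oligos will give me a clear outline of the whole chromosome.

My first instinct is to buy one secondary per flank and avoid complements that would stick to each other. In cucumber mitotic spreads, that sacrifices signal. A double-stranded probe presents four flank sequences, and four secondaries paint more brightly than two despite some annealing. They roughly match single-stranded probes with two, which would spare me a preparation. Chickpea is untested, so I will take this as my starting recipe.

I need both flanks as 33-mers, without the 2 nt next to the genomic segment, plus both reverse complements, all with TAMRA at each end and premixed at 10 μM. Each slide gets 1 μL of that, 1 μL probe, 10 μL deionized formamide, 2 μL 2× SSC and 4 μL 50% dextran sulphate. I will denature it all together, hybridize overnight at 37 °C and wash as usual.

The added cost is only two labelled oligos, so I will order all four and run my first chickpea slides with the probe left double-stranded.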